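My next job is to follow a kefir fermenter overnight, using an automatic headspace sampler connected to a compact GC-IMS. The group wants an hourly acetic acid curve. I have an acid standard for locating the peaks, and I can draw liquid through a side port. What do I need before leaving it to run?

I need evidence that my curve will follow the acid. Yeast-containing kefir can hold ethyl acetate and diacetyl, which together imitate three acetic acid peaks on one 5%-phenyl setup. That setup can also miss the acid at hundreds of mg/L. Labs get different results, so our compact unit needs its own check.

I'll run the three compounds individually, then assay liquid from a pilot batch and similar kefirs. If kefirs with at least as much acid lack my candidate peaks, I'll tentatively rename only those matching my ethyl acetate or diacetyl standard.

I'll also measure one sample with and without its acid doubled, at equal pH. Any peak that stays flat isn't measuring acid, though one that rises could still be shared.

If diacetyl overlaps, I'll heat the drift tube to about 120 °C, hardware permitting, and repeat all three standards to see whether that works here. For remaining overlap, I'd try a polar column.

Until I have a separated, responsive peak, the hourly curve will come from assays of side-port liquid.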